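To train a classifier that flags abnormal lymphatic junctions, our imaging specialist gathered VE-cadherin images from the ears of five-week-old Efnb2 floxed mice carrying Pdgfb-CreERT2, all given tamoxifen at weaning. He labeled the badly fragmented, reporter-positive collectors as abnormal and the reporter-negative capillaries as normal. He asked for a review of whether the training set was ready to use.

Take the normal examples from tamoxifen-treated Cre-negative littermates, keeping capillaries and collectors separate. Two weeks is enough for collector disruption alone to disorder buttons in the unrecombined capillaries feeding those vessels. His current labels could therefore teach the classifier that damaged buttons are healthy, making it miss defects in later experiments. He should relabel mutant capillaries blind, against control ranges for button length, spacing and orientation. Marking them all abnormal would also be unsafe, since the fraction of junctions affected is unknown.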